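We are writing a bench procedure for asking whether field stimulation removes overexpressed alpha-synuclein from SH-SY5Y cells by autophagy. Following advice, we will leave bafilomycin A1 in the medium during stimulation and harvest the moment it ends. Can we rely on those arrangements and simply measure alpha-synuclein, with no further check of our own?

No, those precautions do not guarantee a block.

1. Test your overexpressing cells. Stimulation can erase bafilomycin's LC3-II rise in SH-SY5Y cells, though the effect may differ with your construct and continuous drug.
2. Using your planned timing, run drug and vehicle under both stimulation and matched sham handling, because unstimulated dishes alone can falsely reassure.
3. Blot LC3-II to compare the two drug-induced rises.
4. If a clear sham rise is fully preserved under stimulation, count continuing alpha-synuclein loss against autophagy. If not, withhold that conclusion until you verify a block.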